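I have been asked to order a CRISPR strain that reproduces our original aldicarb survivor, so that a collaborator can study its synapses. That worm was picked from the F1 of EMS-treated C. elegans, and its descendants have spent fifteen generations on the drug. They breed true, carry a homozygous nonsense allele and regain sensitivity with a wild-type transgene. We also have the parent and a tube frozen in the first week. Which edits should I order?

Most people would order the nonsense allele alone. But rescue suggests that it is recessive, and the F1 was presumably heterozygous. That worm may have survived through a second heterozygous loss of function, in an essential gene, which selfing purged once the first became homozygous. I will sequence the first-week tube against the parent, keeping heterozygous calls even at low fractions or when absent today. If the recreated nonsense heterozygote fails at the original dose, I will compare double heterozygotes with both singles before settling the order.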